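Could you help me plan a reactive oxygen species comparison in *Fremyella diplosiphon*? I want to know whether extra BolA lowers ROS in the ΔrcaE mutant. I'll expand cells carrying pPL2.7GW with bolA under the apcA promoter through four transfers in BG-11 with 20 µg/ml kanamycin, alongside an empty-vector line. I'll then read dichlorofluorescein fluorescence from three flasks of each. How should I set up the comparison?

Change the kanamycin to 6 µg/ml first. With this construct, ΔrcaE can start well at 20 µg/ml and lyse a few transfers later, so you could be measuring ROS in dying cells. At 6 µg/ml it keeps growing and overexpressing.

Match that dose in the empty-vector flasks. At every transfer, pellet a sample and look for blue or pink supernatant, which signals lysis. Include untransformed cells, and track plasmid retention if they grow. Confirm extra BolA by immunoblot against the vector line, then compare fluorescence per unit biomass in intact cultures.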